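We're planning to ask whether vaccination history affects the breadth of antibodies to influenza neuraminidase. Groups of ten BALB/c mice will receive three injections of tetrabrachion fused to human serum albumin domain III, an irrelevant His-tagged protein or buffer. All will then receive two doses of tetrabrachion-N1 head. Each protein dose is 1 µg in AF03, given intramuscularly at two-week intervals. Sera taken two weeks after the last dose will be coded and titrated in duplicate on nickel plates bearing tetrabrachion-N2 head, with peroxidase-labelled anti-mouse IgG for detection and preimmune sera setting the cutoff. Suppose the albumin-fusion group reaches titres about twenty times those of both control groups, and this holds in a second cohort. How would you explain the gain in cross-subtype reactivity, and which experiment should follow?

The first question is what the N2 plate presents besides N2. It carries tetrabrachion, a foreign archaeal coiled coil that is also in the priming protein and the N1 immunogen. Anti-mouse IgG will report antibodies to that domain just as readily as antibodies to the neuraminidase head.

This background might seem to cancel because every group receives tetrabrachion-N1 and is tested on identical plates. However, the albumin-fusion group receives five adjuvanted doses of tetrabrachion, whereas the controls receive two. Three extra exposures could readily produce a twentyfold difference, especially since N1 immunization usually elicits little antibody that binds N2. Preimmune sera cannot correct for an induced response, and a second cohort would reproduce it. Antibodies to the His tag are a less likely explanation, because the irrelevant-protein group has comparable tag exposure yet remains low.

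A real gain is conceivable if tetrabrachion-specific helper T cells support rare cross-reactive neuraminidase B cells. But the priming protein contains no neuraminidase epitopes, so it cannot directly expand those cells, and the tetrabrachion memory B cells it does expand may compete with them. This route would have to be remarkably effective to rival direct binding to the shared domain.

The likeliest explanation is therefore anti-tetrabrachion IgG, with little or no gain in neuraminidase breadth. The next experiment should use the existing sera, titrating them against N2 with an unrelated tetramerization domain and different tag and linker, or against virion-derived N2 heads, with an N2 antibody confirming intact antigen. In parallel, the sera should be tested on the tetrabrachion-albumin fusion and preabsorbed with it before repeating the original ELISA. The expected outcome is that the advantage follows tetrabrachion and disappears on N2 lacking it. Only a surviving difference would justify neuraminidase inhibition assays and a study of mechanism.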